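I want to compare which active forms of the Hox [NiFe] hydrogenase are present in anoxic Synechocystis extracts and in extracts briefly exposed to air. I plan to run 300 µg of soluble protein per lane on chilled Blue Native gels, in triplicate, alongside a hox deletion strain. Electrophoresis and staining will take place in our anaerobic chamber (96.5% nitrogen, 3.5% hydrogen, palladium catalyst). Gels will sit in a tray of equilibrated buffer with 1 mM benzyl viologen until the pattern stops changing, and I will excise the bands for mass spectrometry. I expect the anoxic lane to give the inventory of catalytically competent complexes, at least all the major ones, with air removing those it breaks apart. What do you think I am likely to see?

I need each band to report a complex that can oxidize hydrogen. The deletion strain covers unrelated viologen reduction, and HoxYH should suffice for staining, although free HoxEFU will be invisible. Air inactivation of Hox is largely reversible under reducing conditions, so the exposed sample could recover in the chamber, and a missing band could mean slow reactivation as easily as breakage.

That makes the reducing power in my tray important. Pure hydrogen dissolves to about 0.8 mM, so 3.5% gives only 27 µM, enough to reduce about 5% of my viologen without replenishment. Across a 1 mm gel, that is an absorbance near 0.05, which is faint against residual Coomassie.

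The chamber holds plenty more, but diffusion through a few millimetres of still buffer takes tens of minutes and delivers only around 0.01 to 0.1 nmol per minute to a band. Even an assumed activity of 10 nmol per minute per milligram would give 3 nmol per minute per lane. Strong bands would therefore be limited by supply and would deplete their surroundings, so loading heavily gains little.

Would waiting rescue the others? At pH 7, this gas sets a potential near −370 mV, barely below benzyl viologen's roughly −360 mV. Alkaline buffer helps, but local depletion erodes the margin. Reduced dye also diffuses away and is reoxidized by trace oxygen. A form that binds hydrogen weakly or needs reductive activation might never accumulate colour, even if abundant. A stable pattern could thus reflect a balance of supply and loss, and triplicates would reproduce the omissions.

I expect one or a few Hox-dependent bands from the most readily activated forms, perhaps much the same after air, with a real risk that major competent complexes are missing from both lanes. I will keep electrophoresis in the chamber but stain with gentle agitation in a sealed vessel under pure hydrogen, gaining nearly thirtyfold in substrate and about 43 mV. I will attribute a lost band to disassembly only if mass spectrometry of matching slices shows that its subunits have moved.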